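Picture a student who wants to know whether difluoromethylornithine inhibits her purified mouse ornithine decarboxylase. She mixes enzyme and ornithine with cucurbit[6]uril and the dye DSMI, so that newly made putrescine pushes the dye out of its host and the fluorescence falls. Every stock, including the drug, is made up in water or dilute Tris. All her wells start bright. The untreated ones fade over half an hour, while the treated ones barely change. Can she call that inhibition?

First, ask what solvent went into the wells. Had the drug arrived in DMSO, we would worry, because DMSO competes with the dye for cucurbit[6]uril. A routine 0.5% removes roughly nine tenths of the signal, and matched controls cannot bring it back. But her stocks are all aqueous, so that competitor is absent. She can read her traces in the ordinary way, comparing treated and untreated slopes. Provided the usual enzyme-free control shows that the drug leaves the reporter's response to putrescine alone, bright and steady means inhibited.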